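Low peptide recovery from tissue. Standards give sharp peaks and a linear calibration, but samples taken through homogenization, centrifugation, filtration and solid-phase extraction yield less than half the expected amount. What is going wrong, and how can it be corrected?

The likeliest cause is peptide leaving with the pellet, bound to tissue debris, followed by adsorption, proteolysis and poor cartridge recovery. To locate the loss, spike equal amounts before homogenization, after centrifugation, after filtration and into the final extract, alongside an unspiked control. A jump in recovery identifies the faulty step.

1. If the peptide stays in the pellet, homogenize in about ten volumes of 1 M acetic acid, or acidified 60% acetonitrile for hydrophobic peptides, then re-extract and pool. Test the pellet even if spikes recover well, since endogenous peptide can be harder to release.

2. If it sticks to filters or tubes, replace filtration with a second hard spin and use low-binding plastic.

3. If it degrades, losses will grow with holding time. Snap-freeze the tissue and, for heat-stable peptides, heat it in acid at 95°C for 10 minutes before homogenizing.

4. If the cartridge loses it, analyze the flow-through and wash. Peptide there calls for loading in 0.1% TFA with under 5% organic solvent, or more sorbent. Otherwise, try stronger elution.

If even the final spike reads low by LC-MS, suspect ion suppression and dilute the extract or use matrix-matched calibration. An isotope-labeled standard added at homogenization will correct for most remaining losses.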